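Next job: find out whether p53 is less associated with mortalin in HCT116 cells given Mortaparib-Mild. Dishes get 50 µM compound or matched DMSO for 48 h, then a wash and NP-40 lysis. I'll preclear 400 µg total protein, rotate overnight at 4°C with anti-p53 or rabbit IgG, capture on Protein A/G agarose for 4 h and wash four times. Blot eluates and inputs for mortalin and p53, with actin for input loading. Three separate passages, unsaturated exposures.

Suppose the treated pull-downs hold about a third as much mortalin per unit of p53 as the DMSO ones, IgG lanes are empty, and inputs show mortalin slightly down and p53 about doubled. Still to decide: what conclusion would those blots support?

If these blots misled you despite clean controls, the likeliest place would be the overnight incubation. NP-40 mixes compartments, and mortalin is a chaperone that can bind or release p53 in the tube, which empty IgG lanes cannot reveal. However, both lysates get identical handling, most free compound is washed away, and their mortalin levels are similar. Re-equilibration would more readily blur a difference than create a threefold one. Brief crosslinking before lysis would test this.

The other candidate is that 48 hours of treatment changes protein abundance. A slight fall in mortalin is too small to explain the result alone. The doubling of p53 matters more: if the extra p53 were all unbound, mortalin per p53 would halve without any complex being lost. Assuming recovery tracks input, your figures imply about two-thirds as much total complex, so that decrease is modest. Still, a larger unbound pool really does mean that p53 is, on average, less associated with mortalin. This limits what you can say about mechanism, but leaves your comparison intact.

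The blots would support the conclusion that, after 48 hours of Mortaparib-Mild, p53 is less associated with mortalin, with about a third as much co-precipitating per unit of p53. Report the input changes alongside that. The result is consistent with release and stabilisation of p53, but does not show that the compound directly disrupts binding or that two-thirds of the complexes were lost. Direct disruption would need an early time point, before levels shift, and a purified-protein binding assay.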